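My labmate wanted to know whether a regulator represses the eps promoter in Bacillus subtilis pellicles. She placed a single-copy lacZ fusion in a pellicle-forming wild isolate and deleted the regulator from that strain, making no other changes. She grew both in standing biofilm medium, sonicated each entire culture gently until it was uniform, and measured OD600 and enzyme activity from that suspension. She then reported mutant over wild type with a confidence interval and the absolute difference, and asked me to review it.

Her suspensions became uniform through sonication after growth, so both strains had all their matrix genes while the reporter was being expressed. Trouble can arise when a polysaccharide gene is deleted to ease handling, because that deletion may interact with the regulator mutation and create apparent repression despite being in both strains. She made no such deletion. Her cultures also grew under pellicle conditions, and she measured biomass in the material she assayed. The ratio answers her question as it stands, and she can report it without building further strains.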